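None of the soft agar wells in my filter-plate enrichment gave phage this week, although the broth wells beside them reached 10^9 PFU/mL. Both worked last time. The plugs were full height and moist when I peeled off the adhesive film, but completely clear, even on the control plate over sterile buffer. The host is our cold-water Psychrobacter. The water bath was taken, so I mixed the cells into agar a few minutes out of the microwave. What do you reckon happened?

You most likely killed the Psychrobacter with hot agar. A few minutes out of the microwave it can still be 70 °C or more. Clear plugs over sterile buffer mean the host failed to grow without any phage involved, while the broth wells show that the culture and phage were fine.

Next time, cool the agar to a measured temperature. Ordinary soft agar needs about 42 to 45 °C, which can still stress a cold-water strain, so add the cells last and dispense immediately. Low-melting-point agarose held at around 30 °C is safer. A heat block or a beaker of warm water with a thermometer will replace the bath.

To confirm it, make a few plugs with properly cooled agar and a few the way you did this week, then incubate at your usual temperature. Only the cooled ones should turn cloudy. If neither does, try fresh medium, since a bad agar batch or a preparation error would be my next suspects. Keep using the adhesive film, as loosely covered plugs can lose water and yield no phage even while resting on liquid.

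If the strain proves too heat-sensitive, let the plugs set and add cells on top, or just use broth. Meanwhile, this week's broth wells are worth plaque-purifying, and the agar wells shouldn't be scored as true negatives.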